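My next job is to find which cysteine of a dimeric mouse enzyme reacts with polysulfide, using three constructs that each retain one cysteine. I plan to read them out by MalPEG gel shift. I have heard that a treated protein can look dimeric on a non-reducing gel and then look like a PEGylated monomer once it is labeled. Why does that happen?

The effect itself is real. Single-cysteine SoxR variants gain sulfur from polysulfide and run partly or fully as dimers, but after MalPEG they run as monomers whose PEG comes off with DTT.

I can see three routes to that picture, and the bands do not choose among them. Perhaps a sulfur bridge between subunits comes apart during labeling. Perhaps the subunits carry persulfides that link up during gel preparation unless capped first. Or leftover polysulfide may open a plain disulfide, whose products then take the label.

I should watch for this in my mouse constructs, so each gets unlabeled, labeled, and labeled-then-reduced lanes. For any vanishing dimer, it is worth repeating after desalting, with an extra PEG-free sample quenched by N-ethylmaleimide in the loading buffer. A dimer that survives both yet still yields to MalPEG gives me an initial measure of crosslinking. One lost to the quench needs acid-quenched intact LC-MS before I call it preexisting.

Wherever the lanes stay at odds, I will list the cysteine as reactive without calling it persulfidated.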